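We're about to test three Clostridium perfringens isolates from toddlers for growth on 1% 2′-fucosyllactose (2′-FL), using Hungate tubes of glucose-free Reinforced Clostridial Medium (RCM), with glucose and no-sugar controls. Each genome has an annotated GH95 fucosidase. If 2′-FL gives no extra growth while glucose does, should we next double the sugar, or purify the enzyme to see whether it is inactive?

Both follow-ups accept a negative obtained in one culture environment and leave that environment unexamined. What cells do depends on their surroundings as well as their genes, so a search for a broken component can begin when nothing is broken. Doubling the sugar still leaves you in RCM, and the purified fucosidase could prove highly active without explaining your curves. You might lose a month and still call three users non-users.

The basal medium can hide this particular trait. C. perfringens that does no better than its no-sugar control in RCM can consume 2′-FL in yeast-Casitone medium, though why remains open. Growth on glucose is no reassurance, because it needs no fucosidase.

Start with the sequences. Confirm that GH95 is intact, and check both whether it has a signal peptide and whether there is a fucosyllactose transporter, including its binding protein. With neither, a negative would be unsurprising. In this species the enzyme is generally predicted to be secreted, which makes the medium the next thing to change.

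Then repeat at 1% 2′-FL in yeast-Casitone and RCM together for 48 hours, with separate controls. Run the supernatants on thin-layer chromatography beside uninoculated medium and standards of 2′-FL, lactose and fucose. Score an isolate as a user if the substrate falls and growth or acid production rises in either medium, even if free fucose is left behind.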